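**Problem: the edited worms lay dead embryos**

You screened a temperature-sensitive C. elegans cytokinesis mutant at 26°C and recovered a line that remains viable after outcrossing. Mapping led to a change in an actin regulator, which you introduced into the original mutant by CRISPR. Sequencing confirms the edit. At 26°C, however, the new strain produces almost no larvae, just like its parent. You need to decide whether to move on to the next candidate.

**Likely cause:** This pattern can arise when several variants jointly carried the screened line over the threshold for survival. Outcrossing need not remove the helpers, especially if you kept choosing survivors. Your edit supplies only one contribution, so embryos may function better and still die. A wrong candidate looks the same at 26°C.

**Remedy:** Retest under slightly gentler heat, where even half a degree may separate these explanations.

1. Revert the candidate in the screened line, and also introduce it into wild type.
2. Assay the unedited parent at 26, 25.5 and 25°C, continuing downward until larvae begin to appear. A small benefit should be detectable there.
3. Before scoring further edited worms, settle on all the half-degree steps from that point to 26°C. Test every strain at each, and report the full set.
4. Always include the parent and screened line. Read the temperature at the plates, and shift animals at the same stage for the same time.
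5. Record each mother's viability as embryos hatched over embryos laid. Compare only strains held at the same temperature.
6. Allow for any harm from the edit by multiplying the single-mutant viabilities. If these were 0.15 and 0.80, the double mutant would have to exceed 0.12 to indicate rescue.

**Reading the outcome:** If the edit rescues only at milder settings, keep it as a partial suppressor. If reversion removes rescue, the screened line depends on it. Better survival in that line than in the edited parent suggests helpers, though it does not identify them, and how often they occur is not established. Move on only if reversion changes nothing and the edit also fails where the parent starts to survive.

Verify any rescue in independently edited lines, and watch cytokinesis directly if you can. An edit that already equals the screened line at 26°C needs no temperature series to establish causality.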